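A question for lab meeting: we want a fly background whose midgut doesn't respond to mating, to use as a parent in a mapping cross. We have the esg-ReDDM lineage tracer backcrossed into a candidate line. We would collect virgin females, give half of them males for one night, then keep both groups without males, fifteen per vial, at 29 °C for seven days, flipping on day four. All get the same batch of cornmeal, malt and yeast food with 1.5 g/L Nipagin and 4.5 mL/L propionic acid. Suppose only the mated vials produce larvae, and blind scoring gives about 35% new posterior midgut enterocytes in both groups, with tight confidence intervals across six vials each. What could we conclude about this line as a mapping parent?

You would have two groups with about 35% new enterocytes, and the question is whether they differed only in mating. Blind scoring and tight intervals across six vials make observer bias and noise poor explanations. Larvae show that mating happened in each mated vial, and although a few females may have escaped it, that would be unlikely to erase a large response. Seven days at 29 °C is a reasonable tracing window, and the tracer is evidently labelling new cells.

The larvae also tell us that the two groups lived on different food, even though it came from one batch. Larvae churn the surface and graze its microbes. In virgin vials, the surface sits undisturbed for three or four warm days, which can allow a bacterial film to build up. Nipagin and propionic acid are good at suppressing mould, but they do not keep food sterile.

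That matters because ingested bacteria and the resulting gut stress can drive enterocyte replacement, which is exactly what you are scoring. Virgins could reach 35% through their vial conditions while mated females reach it through a normal mating response. Replacing a third of the enterocytes in a week also seems rather active for a resting virgin gut. I have not shown that this happened, but replication cannot exclude it, because the difference follows the treatment in every vial.

The line might instead have inherently high turnover that mating cannot raise further. Your data would look the same, so they establish only that the groups match under this husbandry. They do not yet establish a heritable lack of response that you could map.

I would hold the cross and repeat the comparison with both groups moved to fresh food every twelve hours, since eggs can hatch in under a day at 29 °C. Run the original, responsive tracer background alongside as the one control. Accept the candidate only if it stays flat while that control responds. I am confident the present result is insufficient, though much less sure that the line will turn out to respond normally.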